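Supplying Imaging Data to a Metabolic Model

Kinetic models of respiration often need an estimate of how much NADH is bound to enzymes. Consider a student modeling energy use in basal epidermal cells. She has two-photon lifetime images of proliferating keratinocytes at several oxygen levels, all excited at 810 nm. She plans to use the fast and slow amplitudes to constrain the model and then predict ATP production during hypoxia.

Verify what the slow amplitude represents before making it a constraint. Basal cells hold plentiful keratin, which fluoresces alongside NADH with a lifetime near 1.5 ns. A convincing biexponential fit therefore overstates the bound pool, especially from 780 nm upward, and masking cannot reliably help.

Record lifetimes between 725 and 810 nm, with fibroblasts for comparison. An upturn confined to keratinocytes suggests keratin. Repeat the oxygen series below that upturn, at 720–750 nm, and blot for keratin at each oxygen level. Even then, the model should treat the amplitude ratio as probably underestimating free relative to bound NADH.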